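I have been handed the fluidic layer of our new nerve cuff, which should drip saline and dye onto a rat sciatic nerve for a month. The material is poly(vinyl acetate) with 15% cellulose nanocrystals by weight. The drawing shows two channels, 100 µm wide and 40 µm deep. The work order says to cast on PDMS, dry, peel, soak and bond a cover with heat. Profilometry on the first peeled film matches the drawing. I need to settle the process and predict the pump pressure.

That profile only tells me the mold was copied. Soaking and warm bonding would probably leave me 10–20 µm of depth, so the film needs pressing before it leaves the mold.

I'll dry the dimethylformamide casting under vacuum at 60 °C for a week, then press film and mold together between PTFE sheets at 90 °C for one hour. No pressure is established, so I'll find the lowest that gets scraps through bonding. The cover gets pressed on its flat slab. After cooling and demolding, I'll soak both overnight in deionized water at 20 °C, align them and bond at 50 °C for 15 minutes.

The width must change too. Wet, this material is soft enough for a 100 µm roof to stick to the floor after implantation, even when pressed. I'll redraw at 50 µm. Evidence in animals is thin, so I'll check flow throughout the month.

For a rough pressure, I'll use ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L, flow Q, width w and height h from bonded cross-sections.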